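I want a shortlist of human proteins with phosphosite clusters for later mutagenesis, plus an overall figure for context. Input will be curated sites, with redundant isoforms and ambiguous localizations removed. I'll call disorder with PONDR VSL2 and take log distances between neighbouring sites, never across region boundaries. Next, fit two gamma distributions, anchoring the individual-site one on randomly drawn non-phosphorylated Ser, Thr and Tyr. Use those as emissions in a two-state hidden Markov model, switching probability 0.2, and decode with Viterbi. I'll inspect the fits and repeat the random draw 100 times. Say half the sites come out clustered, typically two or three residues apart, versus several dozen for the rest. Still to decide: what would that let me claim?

The first thing I'd ask is whether the switching probability creates the figure of one half. At 0.2, each switch costs a factor of four relative to staying, so an isolated short gap needs roughly a sixteenfold likelihood advantage to be called clustered. That could affect lone pairs and cluster edges. To change the overall picture, though, a large share of gaps would have to be ambiguous, and typical spacings of two or three residues versus several dozen are well separated. Runs of short gaps will be called under any reasonable setting. Decoding again at 0.1 and 0.4 will show the margin, which repeating the random draw won't.

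Next, Ser and Thr are themselves concentrated in disordered sequence, which could imitate clustering. Your reference draw largely handles this, provided it matches the site counts and region types and obeys the same boundary rule. Randomly chosen acceptors at that density should seldom give long runs of such short gaps outside Ser-rich tracts.

Detection bias is harder to remove. Neighbouring sites share peptides, and well-studied proteins accumulate annotations. Removing ambiguous localizations eliminates the main source of false neighbours, while also discarding some real ones. Coverage could therefore shift the percentage in either direction, but it is unlikely to invent tight groups of confidently localized sites.

You could claim that about half of the curated human phosphosites analysed fall into tight sequence clusters under this model, typically two or three residues apart, much closer than the random-acceptor reference. That is a sound contextual figure and a good basis for the shortlist. It describes known sites pooled across experiments, so it doesn't establish that they are occupied on the same molecule or act together. For mutagenesis, favour clusters of three or more sites that survive the different draws and switching settings, especially those seen on multiply phosphorylated peptides.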